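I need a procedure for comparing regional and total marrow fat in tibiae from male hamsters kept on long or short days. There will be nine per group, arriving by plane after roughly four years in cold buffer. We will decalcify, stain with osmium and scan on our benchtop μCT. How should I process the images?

These specimens must hold on to soft contents through a long wait and a trip. Wherever a covering fails, a measurement made afterwards mistakes what was lost for what was never there.

Mouse tibiae can rupture proximally after similar handling, though the cause is uncertain. Their proximal and total fat drop while distal fat holds. I can only suspect this in hamsters, but it could flatten a real effect of day length.

I'll therefore begin with the cortex, however good the distal stain looks. Working blind, I'll inspect each shaft's cross-sections from end to end for splits with displaced or missing marrow, and record a verdict before contouring. After applying one threshold, I'll compare broken and intact bones within each group, region by region. Intact bones will supply the proximal and total results. Broken ones can contribute distal values only if that part is undamaged and matches the intact bones.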